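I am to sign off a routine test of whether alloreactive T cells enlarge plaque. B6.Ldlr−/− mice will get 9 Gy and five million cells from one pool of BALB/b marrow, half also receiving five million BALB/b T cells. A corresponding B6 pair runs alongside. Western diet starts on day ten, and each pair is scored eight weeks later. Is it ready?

Transplants replace the cells that build the lesion, so I need to know whether inherited susceptibility changes along with treatment. For that, the compared groups must have different donors. BALB/b grafts can then leave less plaque than B6 grafts despite harmful T cells, probably through BALB resistance. Findings vary between laboratories, and our existing marrow-only arms will let me check.

But our test mice and their baseline draw on one pool. Whatever resistance it carries is on both sides of the subtraction, and marrow alone causes little graft-versus-host disease in mice.

I will approve it unchanged. The answer comes from BALB/b with T cells minus BALB/b without, and the B6 pair simply tests whether a mismatch is needed.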